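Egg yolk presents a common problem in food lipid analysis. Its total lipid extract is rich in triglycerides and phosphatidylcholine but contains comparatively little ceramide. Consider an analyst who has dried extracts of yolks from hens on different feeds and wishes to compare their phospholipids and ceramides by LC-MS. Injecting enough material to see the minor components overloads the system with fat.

The fat can be removed by partitioning between hexane and methanol, but the water content of the methanol largely decides how much ceramide survives. Relative to anhydrous methanol, ceramide signal falls by roughly a quarter with 2% water and by more than half with 5%, with no evident dependence on chain length. The familiar 95% methanol is therefore a poor choice. About 2% water suffices to exclude most triglycerides and cholesteryl esters, while phospholipids and hexosylceramides remain in the methanol.

Add class-matched standards, including deuterated ceramide, before extraction. To a small dried portion, add 2 mL of hexane and 1 mL of methanol containing 2% water by volume. Vortex three times for 30 seconds and centrifuge for five minutes. Dry the lower layer under nitrogen at 30°C and analyze it at less dilution than the crude extract.

These proportions are not established for material as fatty as yolk. Analyze both layers of a pooled extract at 0%, 2% and 5% water, and adopt the lowest level that removes enough triglyceride.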